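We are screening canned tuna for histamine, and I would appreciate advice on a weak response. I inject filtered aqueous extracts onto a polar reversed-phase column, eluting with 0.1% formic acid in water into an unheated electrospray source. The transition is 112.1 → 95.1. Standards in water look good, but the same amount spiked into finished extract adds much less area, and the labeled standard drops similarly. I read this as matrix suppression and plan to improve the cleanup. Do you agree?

A hasty diagnosis of signal lost to an acetonitrile adduct would send you after an absent ion. That shift occurs when unheated sources spray acetonitrile-rich eluent, especially at high nebulizing gas and LC flow, and it can make [M+ACN+H]⁺ the better quantifier. Your extracts and eluent contain no acetonitrile, so suppression is the sensible reading.

Keep 112.1 → 95.1. Dilute the extracts or add cation-exchange cleanup, then repeat the post-extraction spike to see whether the response recovers. Calibrate against the labeled standard, and verify accuracy and precision at your reporting limit.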